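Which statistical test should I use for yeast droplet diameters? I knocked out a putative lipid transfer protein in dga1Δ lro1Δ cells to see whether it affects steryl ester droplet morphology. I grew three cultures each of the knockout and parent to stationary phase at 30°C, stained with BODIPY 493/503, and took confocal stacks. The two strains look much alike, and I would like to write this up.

Regrow the cells at 37°C before choosing a test. At 30°C, yeast without triacylglycerol have only a few little droplets, or none. Even removing seipin, a central assembly factor, changes little, so your strains could look alike whether or not the protein matters. Warmth increases steryl ester stores and droplet counts, and the seipin defect becomes obvious.

Dilute overnight precultures of the parent, your knockout and a matched sei1Δ control to OD600 0.1 in inositol-free synthetic medium with 2% glucose. Shake triplicates at 200 rpm for 24 hours at 37°C, keeping another set at 30°C. Check that all are viable and stationary.

Then measure about 1,500 droplets per genotype and count droplets in at least 100 cells, including empty ones. Compare histograms with 0.05 µm bins, because tiny and giant droplets can offset each other in a mean.

Report a negative only if the parent gained droplets and sei1Δ stands out. State the conditions too, since this gain in sensitivity is established only for seipin complex mutants.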